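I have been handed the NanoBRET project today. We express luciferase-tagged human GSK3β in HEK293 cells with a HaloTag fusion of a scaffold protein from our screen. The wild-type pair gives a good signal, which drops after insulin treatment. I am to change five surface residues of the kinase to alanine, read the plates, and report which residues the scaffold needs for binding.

The insulin response catches my eye, because insulin promotes inhibitory phosphorylation of GSK3β at S9. If one of my substitutions also raises that phosphorylation, BRET could fall with every contact intact. Normal donor luminescence would give me no warning.

So I need each candidate both with S9 intact and with S9A. Including wild type and S9A alone, that makes twelve constructs. I will confirm the numbering, read them together, and blot matched wells for phospho-S9 divided by total tagged kinase, using S9A as the antibody's negative control.

I will compare background-corrected BRET ratios of singles with wild type, and those of doubles with S9A, since lifting inhibition might increase binding by itself.

If phospho-S9 climbs and the double recovers, I will call that residue probably regulatory. Partial recovery could mean it has both roles. Only residues that fail on both backgrounds go on my contact list, pending a folding check. I do not know how often this indirect effect occurs, but the pairs will show whether it matters here.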